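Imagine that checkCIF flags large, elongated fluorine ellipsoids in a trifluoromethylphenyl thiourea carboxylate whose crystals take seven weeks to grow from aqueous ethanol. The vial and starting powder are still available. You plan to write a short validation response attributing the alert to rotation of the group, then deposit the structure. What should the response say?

Hold the response until you have compared a washed crystal, the liquor and the powder by high-resolution negative electrospray.

The reason follows from how ellipsoids arise. Refinement adjusts whichever atoms you supply to cover the density. Three fluorines will stretch to describe a rotating CF₃, but they will also distort to cover two oxygens. The alert therefore cannot establish rotation, and splitting the sites could conceal a wrong formula.

Oxygens are worth considering because a urea analogue converts its CF₃ to COOH over weeks in this solvent, seemingly by hydrolysis. A thiourea could plausibly follow suit. That change removes three fluorines and adds two oxygens and a hydrogen, so the ion to seek lies 23.998 Da below the parent.

If the crystal gives that ion, omit the fluorines and look for two peaks about 123° apart around a planar carbon. Try carboxyl, revisit protonation and charge balance, and validate the corrected structure. If the crystal retains CF₃, model the disorder and cite its accurate mass in your response.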